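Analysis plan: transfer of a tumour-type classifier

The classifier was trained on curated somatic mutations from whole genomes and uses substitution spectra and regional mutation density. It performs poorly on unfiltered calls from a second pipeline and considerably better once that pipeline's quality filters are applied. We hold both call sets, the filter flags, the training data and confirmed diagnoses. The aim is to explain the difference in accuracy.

A report blaming general noise could miss that one recurring artefact causes most of the loss. Scattered errors tend to leave a tumour's pattern recognisable, whereas errors tied to one context probably push many predictions the same way.

We will therefore fix the model and score identical tumours unfiltered (U) and filtered (F), averaging runs if mutations are subsampled. Within each tumour type, we will compare the 96-class spectra of failed, passing and training calls. Classes inflated across unrelated types will be inspected for wider context, especially single-base repeats.

The decisive test is to remove each candidate alone, using flags or context to spare real mutations, while retaining all other failed calls. The resulting accuracy, R, gives the share recovered as (R − U)/(F − U). This can reach roughly four-fifths, but the evidence is narrow, so we will measure it here.

The leader will be confirmed in held-out tumours against removal of equally many failed calls from other classes. If none stands out, we will remove candidates cumulatively. Final predictions will use full filtering.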